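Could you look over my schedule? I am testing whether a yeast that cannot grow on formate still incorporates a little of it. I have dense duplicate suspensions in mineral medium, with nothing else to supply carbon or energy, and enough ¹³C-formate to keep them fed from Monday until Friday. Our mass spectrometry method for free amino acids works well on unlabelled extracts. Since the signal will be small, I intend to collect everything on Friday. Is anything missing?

Move your main harvest to Tuesday, about 24 hours in. By Friday, much of the signal could be gone. Free amino acids are continually replaced, and cells living on formate alone probably run short of energy. Assimilation then stalls while their own unlabelled biomass refills the pools, however faithfully you feed them.

Here is the plan I would follow.

1. Set up matching flasks with ordinary formate.
2. Assay residual formate at every addition, 5 to 12 hours apart. Divide the concentration lost since the previous feed by the hours elapsed and the cell density. If that rate plunges before Tuesday's harvest, collect immediately.
3. If material allows, sample at 2 hours for entry points and on Thursday for decline. The timing rests on little evidence, and these samples test it in your strain.
4. Quench in 60% methanol near −27 °C, filter promptly, and extract with hot 75% ethanol.
5. Look first at serine and methionine. Accept labelling when the M+0 fraction lies below the control by more than both measurement error and replicate scatter.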